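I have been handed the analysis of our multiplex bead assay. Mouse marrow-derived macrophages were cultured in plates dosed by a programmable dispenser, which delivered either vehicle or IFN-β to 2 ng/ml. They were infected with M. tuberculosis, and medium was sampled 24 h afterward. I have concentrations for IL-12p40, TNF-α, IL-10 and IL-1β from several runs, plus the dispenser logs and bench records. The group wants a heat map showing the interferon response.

My first thought is to make one column of treated versus vehicle values. But when did the dispenser run relative to infection? IFN-β delivered with the bacteria lowers p40 and TNF-α, while delivery 8–12 h earlier can raise both. Reading them on beads changes none of that, and merging such runs could paint two real effects as no response.

I will subtract each dosing time from its infection time and note any medium changes. Then I will calculate log2(treated/vehicle) using infected wells from the same run, and give each lead and wash schedule its own column.

I expect negative p40 values at 0–2 h and positive ones at 8–12 h. IL-10 should be positive in both, so I must not discard a run just because the two rise together.

If each run used only one lead, I cannot separate timing from batch. Support for the reversal is still modest, so I would request staggered dosing on one plate, including simultaneous addition, with a shared infection and harvest and independent repeats.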